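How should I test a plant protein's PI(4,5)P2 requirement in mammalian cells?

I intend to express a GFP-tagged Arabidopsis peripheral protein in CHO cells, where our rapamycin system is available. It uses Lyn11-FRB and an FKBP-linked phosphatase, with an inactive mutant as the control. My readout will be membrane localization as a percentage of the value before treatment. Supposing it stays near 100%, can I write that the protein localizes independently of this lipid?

That sentence could mistake an already diminished membrane pool for an undisturbed one. Your readout starts at 100% however little protein is bound, and the inactive control also contains Lyn11-FRB. The anchor itself lowers localization of at least one oligomerizing protein in COS-7 cells. That isn't established for plant proteins in CHO cells, so measure it.

Prepare drug-free dishes with and without the anchor, matched for expression, total DNA and hours since transfection. Take mean membrane (M) and cytosolic (C) intensities and compare L = 100 × M/(M + C) directly. Include free EGFP to see what an unbound protein scores.

If L is unchanged and comfortably above EGFP, and rapamycin releases a PI(4,5)P2 reporter in separate dishes, write that your protein stays bound for minutes after depletion. It might still need the lipid to arrive or assemble.

If L falls, write "inconclusive." Then omit the anchor, co-express constitutively active 5-phosphatase IV for 14 hours, and judge dependence against inactive enzyme and your protein alone.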